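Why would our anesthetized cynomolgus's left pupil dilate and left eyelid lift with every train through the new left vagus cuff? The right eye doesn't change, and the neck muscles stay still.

You're almost certainly stimulating the left cervical sympathetic trunk, which supplies that eye's pupil dilator and the lid's smooth muscle. Central arousal would affect both eyes.

1. The trunk may be inside the cuff, which is likeliest if eye signs appear at low current. It can merge with the vagus in rhesus, and possibly in cynomolgus, so trace it under magnification. Separate it gently, opening any shared epineurium while sparing the fascicles, and recuff the vagus alone.
2. Current may be leaking to it, especially if eye signs need more current than vagal effects. Dry the field, close the cuff fully, and add silicone sheeting.
3. The cuff may be on the trunk alone. If 30-second trains give no laryngeal response or slowing of spontaneous breathing, reidentify the vagus. Heart rate may barely fall even with correct placement.

Compare those thresholds in 0.1 mA steps, ideally before closing. If you can't revise, stay below the eye threshold. Afterward, check for left ptosis and miosis, which suggest trunk injury.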